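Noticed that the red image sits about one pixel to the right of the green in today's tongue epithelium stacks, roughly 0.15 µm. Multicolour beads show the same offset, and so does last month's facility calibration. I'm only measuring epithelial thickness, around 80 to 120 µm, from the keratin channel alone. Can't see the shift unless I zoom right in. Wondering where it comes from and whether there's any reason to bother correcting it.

There's no reason for you to correct it. Thickness comes from the keratin channel alone, so both boundaries move together and the distance between them is unchanged. Even across channels, 0.15 µm would be under 0.2% of an 80 to 120 µm epithelium.

The beads and last month's calibration show that it's a small, stable registration offset in the microscope. A uniform sideways shift usually comes from slight differences in alignment between the dichroics, filters or light paths for the two colours. Lateral chromatic aberration in the objective can contribute too, though that typically grows towards the edges of the field.

It would only matter if you later wanted fine colocalisation or submicron distances between red and green structures, in which case you'd translate the red channel by the bead-measured offset in Fiji. For now, you can measure the stacks as they are.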